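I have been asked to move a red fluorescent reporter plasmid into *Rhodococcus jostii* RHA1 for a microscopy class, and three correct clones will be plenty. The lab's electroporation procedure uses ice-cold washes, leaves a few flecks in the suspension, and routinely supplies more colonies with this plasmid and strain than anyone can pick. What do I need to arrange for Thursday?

Cold washes and a flecked suspension remind me of *Nocardia cholesterolicum* NRRL 5767. Fresh cells of that strain give many more transformants when washed at room temperature, and it is worth comparing temperatures whenever another strain does poorly with a cold protocol.

Mine isn't doing poorly. This exact combination of strain, plasmid and procedure already provides far more than the three clones I need. The flecks don't alter that, because a preparation is judged by the transformants it produces. A temperature comparison would take several cultures and solve no problem for the class.

So I'll start the culture in time to harvest on Thursday, refrigerate the wash solutions the night before, and precool the rotor and cuvettes. I'll use the usual DNA amount, pulse and recovery, with one no-DNA aliquot to check the selection. When colonies appear, I'll restreak half a dozen, confirm them by PCR, look for red fluorescence and keep three. The cold procedure stays as written.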